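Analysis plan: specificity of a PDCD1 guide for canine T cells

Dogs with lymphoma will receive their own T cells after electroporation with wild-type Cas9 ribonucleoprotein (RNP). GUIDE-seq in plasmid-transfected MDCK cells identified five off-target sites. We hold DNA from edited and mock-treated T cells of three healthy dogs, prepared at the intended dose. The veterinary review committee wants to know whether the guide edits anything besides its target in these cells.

The sequencing panel will include computationally predicted sites as well as the five hits. Although plasmid expression generally causes more off-target editing than RNP, the MDCK list is not a worst case. Tag capture can miss rare breaks, and sites can rank differently between systems. All five could be negative in T cells while an unlisted site is edited.

1. We will search the dog genome for sites with up to three mismatches in the 19 PAM-proximal bases and merge them with the hits, retaining those without any MDCK signal.
2. We will deep-sequence every site in the RNP-edited T cells, taking its background from the matched mock sample. Weak signals will be confirmed in independent dogs, including patients if possible.
3. Edited sites will be retested with high-fidelity Cas9, alongside knockout efficiency and viability.

The report will give nomination methods, sites tested per nuclease and the detection limit. Evidence for such misses is thin and comes from human cells, so we will record which list supplied each edited site. Sites outside the panel, large deletions and rearrangements will remain unassessed.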